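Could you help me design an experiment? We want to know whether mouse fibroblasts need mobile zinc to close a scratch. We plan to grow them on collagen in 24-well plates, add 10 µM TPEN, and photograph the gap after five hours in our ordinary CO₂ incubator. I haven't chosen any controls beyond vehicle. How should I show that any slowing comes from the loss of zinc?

You would be naming a cause from whatever disappears when one removing agent is added. If that agent also removes something else that drives the outcome, its advertised target collects the credit for both. Honey researchers meet this when they destroy peroxide with catalase: the enzyme also weakens another antibacterial ingredient, methylglyoxal, by an uncertain route, so peroxide's share can be overstated.

Your second ingredient is copper. If it helps these cells migrate, you will exaggerate their need for zinc, or report a need that doesn't exist.

In an oxygenated incubator, TPEN strips even tightly bound Cu(I) by trapping it as Cu(II). Loading TPEN with zinc blocks that capture too, so expect a rescue whichever metal matters. Instead, run four groups together: vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Start with 10 µM PSP-2 for five hours, check viability in every group, and confirm by mass spectrometry which metals fall. If PSP-2 slows closure and its loaded form doesn't, you cannot assign TPEN's effect to zinc. If only TPEN works although PSP-2 lowers copper, zinc becomes more plausible, with iron and manganese still to exclude.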